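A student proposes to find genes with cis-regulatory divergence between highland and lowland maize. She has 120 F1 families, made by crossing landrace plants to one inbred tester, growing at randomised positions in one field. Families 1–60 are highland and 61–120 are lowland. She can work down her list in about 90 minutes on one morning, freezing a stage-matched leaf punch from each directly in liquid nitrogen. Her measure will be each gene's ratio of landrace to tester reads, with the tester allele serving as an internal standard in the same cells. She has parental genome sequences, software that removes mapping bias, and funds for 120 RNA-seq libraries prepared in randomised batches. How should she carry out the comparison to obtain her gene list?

The natural analysis compares landrace-to-tester ratios between the highland and lowland families. Both alleles share the same cells, so it is tempting to think that collection conditions cancel. That holds only if the two alleles respond to those conditions in the same proportion, which she has not measured.

Imagine a gene whose tester promoter responds more strongly to morning light than the landrace promoters do. Its ratio will fall through the morning even if highland and lowland alleles are identical. Working down her list, she would sample all the highland plants first and the lowland plants an average of 45 minutes later. That gene would then appear divergent, and sixty families per group would make the error look very convincing.

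Is 90 minutes too short to matter? For most genes it probably is. But leaf transcripts responding to the clock, light and temperature can change severalfold within an hour, and maize is known for abundant regulatory variation. Since every family shares one tester, any peculiarity of its alleles is repeated throughout. I cannot say how many genes would be affected, but the risk is credible, and they would look like appealing candidates for adaptation to altitude.

The other explanations fare worse. Field position is randomised, leaf stage is matched, immediate freezing limits handling responses, and mapping bias is dealt with. Randomised library batches protect against preparation effects, although they cannot undo a difference already present at harvest.

She should therefore replace the list order with sixty consecutive pairs, each containing one randomly chosen highland and one lowland family, in random order within the pair. I am confident that this removes the systematic timing bias, for little extra effort.

For each gene, she can then compare allele counts between origins with a beta-binomial model, treating families as replicates and using those with informative variants and adequate coverage. Her list is the genes whose ratios differ between highland and lowland families at a 5% false discovery rate.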